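Bromotrimethylsilane is used to remove ethyl groups from phosphonate esters, and it can uncover a protected amine in the same flask. However, the ethyl bromide released can attack that amine, turning some product into a stubborn impurity. In general, conditions strong enough for the intended change may drive a second one before anyone examines the result.

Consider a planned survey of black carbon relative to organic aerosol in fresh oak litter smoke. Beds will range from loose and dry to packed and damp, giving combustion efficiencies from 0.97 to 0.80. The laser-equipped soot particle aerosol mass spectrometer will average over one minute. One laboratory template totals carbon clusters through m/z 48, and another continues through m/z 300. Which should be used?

Here too, a forceful step precedes identification and can add products of its own. The laser is the reagent, vaporization its intended job, and organic matter the vulnerable amine. The side reaction is probably charring. With the longer template, damp beds can appear about ten times richer in black carbon than they are.

A chemist can add a scavenger to the flask, but this correction must be made in the analysis. Use the shorter template, C₁⁺–C₄⁺, for every bed. Even one more cluster is too many, because C₅⁺ happens to be the largest part of the excess. Determine ionization efficiency with the same template, and take organic aerosol from the same laser-on periods. As few smoldering burns support the cutoff, verify the wettest and driest beds against thermal-optical carbon measurements.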